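Dear student,

A test tuned to a strong responder can turn "less" into "none".

Immunologists recognise one variant of the receptor CD16A by its bright staining with a particular antibody. That works on donor cells, but engineered lines with the same variant can stain faintly and be misclassified, probably because they display much less receptor.

Fly geneticists have a standard reporter for Notch signalling that lights up strongly signalling gut cells and leaves nearby stem cells dark. Yet those stem cells do signal, as a more sensitive reporter reveals. In both fields, success on the easy case lends false authority to a blank. Now to your project.

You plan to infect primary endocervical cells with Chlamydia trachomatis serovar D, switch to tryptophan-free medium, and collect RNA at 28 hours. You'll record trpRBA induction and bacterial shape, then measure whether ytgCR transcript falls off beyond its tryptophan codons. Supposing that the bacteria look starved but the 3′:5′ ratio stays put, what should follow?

Your treatment, too, has earned its reputation on easy cases, and a less responsive process could sit at baseline throughout. Induction and swollen bacteria are your donor cells and bright gut cells. The fall-off, called polarity, is your dark stem cell, and you might wrongly declare serovar D incapable of it. The match is imperfect, though: those researchers need a different readout, whereas you probably need a stronger stimulus.

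In serovar L2, medium withdrawal can induce trpRBA about 100-fold and cause persistence without the ytgCR polarity that harsher treatments produce. Those markers therefore can't validate a negative. I can only suspect the same of your cells, so pilot 120 µM indolmycin, which blocks tryptophan loading onto tRNA, in tryptophan-free medium from 8 to 28 hours. Keep replete and vehicle controls, and confirm with titrated interferon-gamma. Interpret a flat ratio only once a known polarity readout, such as ytgD:ytgA, drops relative to the replete cultures.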